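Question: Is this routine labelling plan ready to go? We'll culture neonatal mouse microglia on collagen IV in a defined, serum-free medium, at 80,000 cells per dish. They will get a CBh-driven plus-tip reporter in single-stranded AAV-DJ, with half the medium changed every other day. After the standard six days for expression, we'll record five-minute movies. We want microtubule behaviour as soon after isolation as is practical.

Best answer: One number in there is set by convention, and it works directly against your aim. Standard incubation times summarise experience with assorted materials under assorted conditions. A given combination may be much quicker, and a protocol that starts observing at the end of the wait cannot reveal it.

Your six days reflect the general view of single-stranded AAV in microglia. If the reporter is usable earlier, you'll have filmed needlessly aged cells while believing them the freshest obtainable.

With serum present, neonatal mouse microglia can express this kind of AAV-DJ vector within two days. A dose of 5 × 10^4 genomes per cell can give a faint, even signal that suits comet tracking, with no detectable inflammatory marker response. The evidence is from a single group, and others have had mixed results. Because the cause is unknown, I can't tell you whether it carries over to your medium.

So run one pilot first. Give 4 µL per dish of a 10^12 genomes/mL stock, plus doses threefold lower and higher, alongside a dish in DMEM with 10% FBS and 10 ng/mL CSF-1. Look daily, and check Nos2, Ptgs2 and Il1b against untreated and LPS controls. Adopt the earliest day and lowest dose giving discrete comets, and consider mRNA or a specialised capsid if the serum-free cells stay dark.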